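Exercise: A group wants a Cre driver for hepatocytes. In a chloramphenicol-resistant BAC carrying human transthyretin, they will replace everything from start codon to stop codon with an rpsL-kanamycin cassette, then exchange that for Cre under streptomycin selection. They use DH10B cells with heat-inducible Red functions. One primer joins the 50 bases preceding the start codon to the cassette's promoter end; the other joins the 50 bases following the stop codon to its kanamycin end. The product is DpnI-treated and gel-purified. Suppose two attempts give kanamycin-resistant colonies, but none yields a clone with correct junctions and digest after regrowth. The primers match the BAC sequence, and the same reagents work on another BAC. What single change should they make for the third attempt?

The PCR product comes first. Surviving template plasmid could give kanamycin resistance without any recombination, but DpnI treatment and gel purification make that unlikely. Success on another BAC also argues against a defective cassette or poor Red induction.

Once inside the cell, the fragment could recombine with the chromosomal rpsL gene, but that opportunity was equally present with the other BAC. It could land in a human repeat, although arms immediately flanking this coding region are likely to be unique. Removing roughly seven kilobases may lower efficiency, yet that is ordinarily within reach of 50-base arms. Longer arms would help if correct recombinants were simply rare, so I cannot exclude that, but nothing else points to poor homology.

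Now suppose the fragment lands correctly. The clone still has to grow, and it has acquired an active bacterial promoter. As the primers are designed, transcription runs through rpsL and the kanamycin gene in the same direction as transthyretin. Unless it is efficiently terminated, it continues into the human DNA beyond the stop codon, which may previously have been silent in the bacterium.

That transcript could encode a harmful peptide or otherwise interfere with maintaining the BAC. Correct recombinants would then grow poorly, while cells that deleted or rearranged the neighboring DNA and kept the resistance gene would take over during regrowth. This would explain resistant colonies with wrong junctions and digests, and also why the same cassette behaves in a different BAC. Streptomycin counterselection cannot be responsible, since they have not reached that step.

The cassette is only a placeholder, so its direction has no bearing on the finished driver. Turning it around sends transcription into different sequence while making exactly the same deletion.

For the third attempt, they should reverse the cassette, joining the upstream arm to the kanamycin end and the downstream arm to the promoter end. They should confirm both junctions and the digest after regrowth before exchanging it for Cre in the normal orientation. I think this is the best single change, though I am only moderately confident, because harmful readthrough is an inference from the pattern of failure.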